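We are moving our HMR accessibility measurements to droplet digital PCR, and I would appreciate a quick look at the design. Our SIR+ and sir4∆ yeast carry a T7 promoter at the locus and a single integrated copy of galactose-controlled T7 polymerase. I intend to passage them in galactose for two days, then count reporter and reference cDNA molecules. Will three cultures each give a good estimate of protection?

Three is reasonable, but change the induction. Digital counting cannot recover protection lost while cells spend days making polymerase, and that leakage can make a strong barrier appear feeble.

Keep both strains off galactose, grow them in 2% raffinose, then add galactose to 2% at OD600 0.7. Freeze samples beforehand and after 0.5, 1, 2, 4 and 8 hours. Divide the mutant's reporter/reference count by the wild type's. The usual two-hour comparison comes from multicopy expression, so choose and report an early time when your sir4∆ signal is strong and SIR+ has barely risen.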